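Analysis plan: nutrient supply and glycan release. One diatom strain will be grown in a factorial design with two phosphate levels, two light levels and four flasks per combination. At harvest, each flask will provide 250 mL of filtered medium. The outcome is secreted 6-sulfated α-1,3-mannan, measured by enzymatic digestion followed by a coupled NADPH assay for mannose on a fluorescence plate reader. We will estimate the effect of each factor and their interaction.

Every sample will undergo anion exchange before digestion. Spin concentration and desalting would retain accompanying polymers and can leave working enzymes entirely inactive, producing zeros that agree across replicates. We will wash with 1.35 M NaCl, elute with 2.5 M and desalt, having first located the mannan by acid hydrolysis of pilot salt fractions.

Digests will contain excess endo-sulfatase, endo-mannanase and GH92 mannosidase. Because these release mainly mannose-6-sulfate, an exo-acting mannose-6-sulfate sulfatase will be added before the NADPH reaction. We will subtract undigested controls and calibrate with identically digested pure mannan.

Concentration will be calculated as eluate mannan mass divided by the product of medium volume and fractional column recovery. Recovery will be measured with a known load and should be around 0.8.

Support for the inhibition is only qualitative, so we will test each negative eluate by adding pure mannan and comparing its signal gain with that in buffer. Samples that fall short will be labeled inconclusive and repurified. They will not enter the factorial model as zeros.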